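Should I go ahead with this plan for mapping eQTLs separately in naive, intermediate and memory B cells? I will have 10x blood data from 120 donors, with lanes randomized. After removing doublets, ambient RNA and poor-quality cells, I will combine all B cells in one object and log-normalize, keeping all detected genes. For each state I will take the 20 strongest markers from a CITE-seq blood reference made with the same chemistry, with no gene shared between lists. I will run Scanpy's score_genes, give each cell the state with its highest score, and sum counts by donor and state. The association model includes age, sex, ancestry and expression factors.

The counts reaching the B cell object should be sound. Doublet and ambient removal limit foreign transcripts, and randomized lanes keep batch from tracking genotype systematically. The less certain step is which donor-by-state sum each cell joins.

What will the marker lists contain? The strongest markers in a blood reference often distinguish a state from all other blood cells, so they can include general B cell genes such as MS4A1, CD79A and CD74. Forbidding overlap merely allocates those genes to one list or another. Matching chemistry helps detection but does not make them specific.

Does score_genes cancel that shared expression? It subtracts the mean of control genes drawn from the same expression bins, 25 by default. With all detected genes retained, most bins hold barely expressed genes, while the top bin spans roughly a thousand, from moderately to extremely abundant. A very abundant marker therefore exceeds its controls in nearly every B cell, and one near the bottom of that bin falls short. Each list acquires its own offset, unrelated to the cell's state.

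Taking the highest score treats those offsets as biology. Because intermediate cells differ only modestly from their neighbours, a small offset could move many naive or memory cells into that group, or nearly empty it. Standardizing the scores would remove the offsets, but would make labels depend on the mixture of states in the object.

Once counts are summed, the misplaced cells become invisible. A memory-specific eQTL could appear shared, and a depleted state would lose power. Age, sex, ancestry and expression factors cannot return those counts to the right group.

I would replace the labelling step before going ahead. Train a classifier on the reference's B cells alone, using genes that separate the three states, and transfer its labels. Test it on held-out reference donors against their protein-supported labels. If it recovers all three states, aggregate and model as planned; if intermediate and memory cells remain heavily confused, merge them and map two states.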